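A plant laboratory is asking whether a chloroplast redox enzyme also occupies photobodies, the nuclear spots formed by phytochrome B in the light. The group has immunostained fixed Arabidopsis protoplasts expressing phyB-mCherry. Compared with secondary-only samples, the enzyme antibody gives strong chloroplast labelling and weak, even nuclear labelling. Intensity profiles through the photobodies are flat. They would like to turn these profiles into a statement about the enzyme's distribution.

After background subtraction, staining intensity is proportional to C × d, where C is enzyme concentration and d is the fraction detected. Dividing a photobody's signal by that of nearby nucleoplasm gives:

Stain ratio = true enrichment × (d inside / d outside).

A flat profile could thus reflect either no enrichment or poor detection inside. Chloroplast labelling cannot separate these, and staining phyB's tag would test entry while leaving masking of the enzyme untested.

We therefore need an independent reading of enrichment. Fuse GFP to the enzyme, keeping its epitopes but deleting the chloroplast transit peptide so that it can reach the nucleus. Express it alone and with phyB-mCherry. Apply the same antibody and protocol with a far-red secondary, avoiding chlorophyll fluorescence when measuring. Verify that diffuse fusion stains, and calculate both ratios, including weak expressers.

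When the GFP ratio exceeds 1 and the stain ratio follows, the native profiles support no detectable enrichment. When only GFP rises, or neither does, native recruitment stays unknown. Such blindness has only limited evidence, from animal cells, so let this control decide for your protoplasts.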